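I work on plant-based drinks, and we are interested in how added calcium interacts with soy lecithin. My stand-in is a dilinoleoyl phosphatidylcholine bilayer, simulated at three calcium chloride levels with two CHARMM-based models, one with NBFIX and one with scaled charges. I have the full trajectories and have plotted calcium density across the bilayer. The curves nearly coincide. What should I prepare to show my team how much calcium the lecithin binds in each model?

A calcium ion can lie among the headgroups without touching any of them, because water reaches that depth too. NBFIX weakens direct contact in particular, so your matching curves may conceal much lower binding in that model.

Prepare a plot of contacts. For each frame, tally the ions lying within 0.325 nm of at least one phosphate or ester carbonyl oxygen, allowing for periodic boundaries and scoring each ion only once. Check that this distance matches the first minimum of the calcium–oxygen radial distribution function in both models. Divide the mean tally by the total number of lipids. For the horizontal axis, use bulk calcium, which is 55.5 M multiplied by the ion-to-water ratio far from the bilayer. Your paired runs will probably land at different concentrations.

Confirm that ions keep exchanging, and add a measured isotherm if you have one. Scaled charges should come closer to it.

Should you extend the lecithin model to phosphatidylserine, add its carboxylate oxygens and rerun both force fields, as their ranking may not carry over.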